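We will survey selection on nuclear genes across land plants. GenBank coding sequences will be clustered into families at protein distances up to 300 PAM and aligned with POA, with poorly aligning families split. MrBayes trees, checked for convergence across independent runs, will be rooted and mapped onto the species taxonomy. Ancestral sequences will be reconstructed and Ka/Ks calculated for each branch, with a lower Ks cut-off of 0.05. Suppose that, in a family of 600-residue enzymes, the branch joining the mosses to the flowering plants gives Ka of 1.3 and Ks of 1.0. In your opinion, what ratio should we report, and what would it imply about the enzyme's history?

The arithmetic gives 1.3/1.0 = 1.3, nominally positive selection, but this depends on Ks being measurable. Mosses and flowering plants separated roughly 450 million years ago. At a few synonymous substitutions per site per billion years along each lineage, the expected Ks is roughly 2–10, so most synonymous sites have been overwritten repeatedly.

Under a simple correction, Ks of 1.0 corresponds to about 55% of sites differing, against a ceiling of 75%. Codon and base-composition bias lower that ceiling, so saturated sequences can return a modest, finite Ks. An underestimate of just 1.3-fold would erase the apparent excess, and a severalfold one is likely. Reconstructed ancestors cannot recover the lost information, tree convergence does not test for it, and the 0.05 cut-off guards only against short branches.

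Ka of 1.3 is also very high for an enzyme, so misalignment or ancient paralogy could be contributing.

The ratio should be reported as not reliably estimable because of synonymous saturation. It gives no evidence of positive selection, and the true average is probably below 1, consistent with long divergence under purifying selection. Check the alignment and orthology, add a saturation filter, and estimate Ka/Ks on shorter branches within mosses and within flowering plants.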